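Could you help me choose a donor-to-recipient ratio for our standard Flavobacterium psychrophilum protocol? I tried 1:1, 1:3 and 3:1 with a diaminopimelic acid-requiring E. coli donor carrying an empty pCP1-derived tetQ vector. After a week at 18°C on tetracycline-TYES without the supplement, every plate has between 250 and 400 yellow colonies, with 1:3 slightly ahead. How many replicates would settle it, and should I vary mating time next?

Hold off on replicates, because these counts may not measure transfer. Recipients without any plasmid can produce hundreds of colonies on tetracycline-TYES by days 6–7. Withholding diaminopimelic acid only stops the donor. Your leading ratio might simply have put more recipients on the plate.

1. Fix the selection first. Replace the tetQ coding sequence with aac(6′)-aph(2″), retain its expression signals, and select on 10 µg/mL gentamicin.
2. Repeat each ratio beside a mating with the plasmid-free donor, matching cell numbers, plate batch and incubation.
3. Look daily. Expect transconjugants in about 3–4 days, and pick while the controls are empty. Evidence for this marker comes from one strain and medium, so those controls are your check.
4. Restreak beside the parent and confirm by plasmid extraction.
5. Compare ratios using (colonies × fraction confirmed) / (fraction plated × total viable recipients).

Use the variation in those frequencies to choose your replicate number, and then explore mating time. Your present plates establish neither success nor failure.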